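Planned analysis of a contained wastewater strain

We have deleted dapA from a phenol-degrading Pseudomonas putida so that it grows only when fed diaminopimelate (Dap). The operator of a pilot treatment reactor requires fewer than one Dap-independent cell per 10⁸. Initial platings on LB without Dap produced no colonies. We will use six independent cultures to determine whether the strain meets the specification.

The customary test counts colonies on unsupplemented LB, but Dap cross-links the wall, and escapees with weak walls may burst there unseen. Plating more cells on LB would not remove that bias.

We will therefore divide each washed culture between LB and a protective agar containing, finally, 37.5 g/L brain-heart infusion, 10 g/L agar, 100 g/L sucrose and 5 mM magnesium sulfate. The sucrose and magnesium will be autoclaved apart from the rest. Matching plates with 50 µg/mL Dap will supply viable counts, and the parent will serve as a growth control.

Each selective medium will receive well over 3 × 10⁸ cells. Once counts stop increasing, candidates will be restreaked on their source medium. We will report confirmed escapees divided by viable cells plated, with 95% limits, taking three divided by cells plated as the bound for empty plates. The strain passes only if both upper limits fall below 10⁻⁸.

The effect is established only in a few E. coli strains, so we will assume no correction factor. Survival in effluent requires its own test.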